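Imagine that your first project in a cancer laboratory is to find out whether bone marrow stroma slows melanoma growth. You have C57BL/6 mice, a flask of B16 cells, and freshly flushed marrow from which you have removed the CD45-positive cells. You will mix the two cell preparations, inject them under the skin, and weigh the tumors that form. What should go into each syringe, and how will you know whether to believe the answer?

Most people would add at least as much stroma as tumor, then add more if nothing happened. Yet suppression can fade as the stromal dose rises. It can be clear at one stromal cell per ten tumor cells, marginal at one to one, and gone at two to one. Subpopulations might offset each other at high doses, but that explanation is unproven.

First, fix the melanoma dose at a million cells and make a hundred thousand stromal cells your main comparison. Simple CD45 depletion is enough.

Second, set up ratios of 0, 0.1, 1, and 2, with about a dozen mice each. Consider 0.03 too, since the optimum is unknown. Weigh tumors at about two weeks, and repeat the best ratio independently. Laboratories disagree about these effects, so this series is your check that the pattern holds for you.

Third, if a ratio of 1 or more has already failed, try 0.1 before changing anything else. Cutting the tumor cells alone moves the ratio the wrong way. Nor should poor persistence tempt you upward, because stroma can become scarce within days and still leave smaller tumors later.

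Fourth, test specificity with equal numbers of CD45-positive cells or tumor-derived fibroblasts, which should not suppress.

Fifth, fractionate at your working dose. Look for activity among CD31-negative cells, especially those lacking CD105.

Sixth, measure Ly6G-positive cells in the tumors. They tend to rise with suppression, and the effect appears to need them while not requiring T cells. Depleting them can itself shrink tumors, so use depleted and isotype-treated mice, each with and without stroma.

Finally, remember the limits. A fixed tumor dose cannot separate ratio from absolute stromal number. Expanded cells, other stromal sources, and other tumors need their own titration, and none of this extends to established tumors. Always report a null result with its doses.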